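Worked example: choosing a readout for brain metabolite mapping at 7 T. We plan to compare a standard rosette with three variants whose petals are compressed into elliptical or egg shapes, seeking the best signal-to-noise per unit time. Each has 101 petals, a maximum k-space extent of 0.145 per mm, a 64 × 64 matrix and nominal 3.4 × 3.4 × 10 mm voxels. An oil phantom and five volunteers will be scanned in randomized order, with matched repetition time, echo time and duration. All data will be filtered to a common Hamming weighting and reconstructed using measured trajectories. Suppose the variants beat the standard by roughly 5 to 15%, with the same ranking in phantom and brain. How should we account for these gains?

Let's follow a metabolite's spins through one repetition. They are excited, dephase while the gradients trace a petal repeatedly, and then recover. With matched repetition and echo times and the same excitation, they experience the same saturation and essentially the same decay whichever petal we draw. The variants therefore create no extra magnetization, but they do change where in k-space we spend our time listening.

Could we simply be buying signal with larger voxels? Sampling the periphery less densely would broaden the point-spread function if we left that weighting in the data, and only a 2.5–7% increase in width along both in-plane axes would explain the whole gain. Here, though, every trajectory reaches the same extent and is brought to the same final Hamming weighting. Provided the periphery remains adequately sampled, effective voxel size is matched, and residual differences should be well below that. Calculating the point-spread functions from our measured trajectories would confirm it.

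Could the different gradient waveforms instead cause different eddy-current errors or off-resonance artefacts at 7 T? Measured trajectories correct most of the position error. Oil and brain also differ greatly in spectra, relaxation and motion, so their shared ranking argues against such effects driving the result.

That leaves the noise. For a target weighting W and sampling density ρ, noise variance scales with the integral of W²/ρ, which for a fixed duration is smallest when ρ follows W. A standard rosette lingers at the outer edge, collecting samples that the Hamming filter then nearly discards. Compressed petals move some of that time inward, where it counts.

We should therefore read the 5–15% as a real gain in sampling efficiency at matched resolution, because the acquired density lies closer to the Hamming target. It is equivalent to scanning roughly 10–32% longer with the standard rosette. We can calculate the noise integral for each trajectory, expect it to reproduce the ranking, and choose the best-performing variant.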